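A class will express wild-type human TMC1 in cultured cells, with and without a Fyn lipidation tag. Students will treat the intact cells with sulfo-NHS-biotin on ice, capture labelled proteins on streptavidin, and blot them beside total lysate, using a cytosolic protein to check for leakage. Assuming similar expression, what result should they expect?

Surface abundance is being read through a single type of reactive group. Such readings fall short when the groups are out of reach, much as DNA breaks in disorganised egg-cell chromosomes probably escape the enzyme used to stain them. Fyn-tagged mouse TMC1 is largely missed by biotinylation, probably because its extracellular lysines are inaccessible, and it needs confocal colocalisation and fractionation instead.

For that failure to occur, the protein on the surface must react poorly. The class, however, is using the human protein without substitutions, and its Fyn-tagged form is known to label well.

Expect a clear surface band from the tagged protein and little from the untagged one, which stays largely inside the cell. The cytosolic control should appear only in the lysate. Run the biotinylation as planned, and read the difference as improved delivery.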